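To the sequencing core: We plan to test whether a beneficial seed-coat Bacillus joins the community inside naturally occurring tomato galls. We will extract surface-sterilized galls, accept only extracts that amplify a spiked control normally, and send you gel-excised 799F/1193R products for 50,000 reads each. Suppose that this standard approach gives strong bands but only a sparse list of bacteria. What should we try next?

Most people would blame plant inhibitors, but your spiked control will screen those extracts out. Consider instead that a band reports only length, and your target starts out heavily outnumbered. A purification cannot separate things that are alike in the property it sorts by, so a handsome yield may consist largely of the wrong material.

Excision removes the longer mitochondrial product, but chloroplast product is about the same length as bacterial product. If host templates get past the primers and the gel, they consume your reads, and a Bacillus that is present could be scored as absent.

These chloroplast-discriminating V5–V7 primers have an uneven record across laboratories. With size selection they can leave almost no host reads in poplar or olive, and over nine in ten in tomato galls. Send us a few samples before the main set, and we will classify the reads.

If they are mostly tomato, try blocking oligos next, directed at the rRNA genes of whichever organelles we find. Galls can gain about twentyfold in bacterial share when both are blocked, whereas wheat leaves may need only a mitochondrial blocker. Each oligo should match your cultivar perfectly, match Bacillus and other bacteria poorly, and end in a 3′ C3 spacer so that polymerase cannot extend it. Set up the first PCR in 25 µL with about 25 ng of DNA and 0.2 µM of each primer. Start the blockers at 1–2 µM, tuning concentration and annealing temperature together. Keep the size selection, and send three extracts prepared both ways, plus a blank, so that we can measure the improvement.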